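Interpreting a flat signalling blot

A hasty reader of paired pipette recordings would conclude that neurons in the rat hippocampal region CA3 hardly connect. Voltage imaging finds considerably more connections. The approaching pipettes possibly spill nucleotides that silence synapses before recording starts.

Cell outlines can mislead too. The live stain SiR-actin can make HeLa membranes bulge, probably by stabilising actin filaments, even while the cells divide on schedule. In both cases, the means of observation appears to change its subject without spoiling the assay.

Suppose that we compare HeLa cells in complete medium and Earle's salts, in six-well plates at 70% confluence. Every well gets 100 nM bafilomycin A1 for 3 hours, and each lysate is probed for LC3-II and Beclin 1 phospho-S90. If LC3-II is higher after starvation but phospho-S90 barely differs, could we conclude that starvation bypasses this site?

Bafilomycin, like the pipette and the stain, touches even the controls. Here the known shift is upward, so a raised fed baseline could hide a real response. At this dose and duration, the drug induces S90 phosphorylation in fed cells, probably through reactive oxygen species. The conclusion would be unsafe. Unlike the stain, the drug needn't be replaced, provided that it has its own wells.

1. Run fed and starved cells, each with and without bafilomycin.
2. Divide phospho-S90 by total Beclin 1, and judge starvation from the drug-free pair.
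3. Compare the two fed conditions to measure the drug's effect.
4. In separate fed wells, with and without drug, pretreat for 1 hour with 5 mM N-acetylcysteine, which should prevent the drug-induced band.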